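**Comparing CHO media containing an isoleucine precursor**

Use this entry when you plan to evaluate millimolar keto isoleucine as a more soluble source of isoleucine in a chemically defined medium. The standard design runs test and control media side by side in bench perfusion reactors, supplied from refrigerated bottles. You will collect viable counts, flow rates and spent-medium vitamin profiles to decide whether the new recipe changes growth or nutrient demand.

1. Measure riboflavin in both finished media before comparing cultures. Keto isoleucine can lower it during cold, cell-free storage, in all likelihood by promoting its degradation. At 10 mM, the LC-MS signal can fall to about a third of the control's.

2. Quantify by standard addition, spiking portions of each sample with known riboflavin amounts. Matrix effects make raw signal ratios unsuitable as correction factors.

3. Sample after mixing and after your normal hold, with and without foil. This shows when a gap develops and whether light matters.

4. Try shielding if the loss needs light. Otherwise, try late keto acid addition or replenishing riboflavin to the control level. Reassay to learn whether the remedy helped.

5. Calculate steady-state uptake as perfusion rate × (inlet − outlet concentration)/viable cell density, always using that reactor's own inlet. Substituting the control's value records vitamin lost in the bottle as vitamin consumed.

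6. Subtract the loss estimated from cell-free medium under reactor conditions, since that is not uptake either.

7. Keep the recipe if riboflavin agrees throughout use. If it differs, repeat the comparison at matched levels before attributing a growth change to the precursor itself.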